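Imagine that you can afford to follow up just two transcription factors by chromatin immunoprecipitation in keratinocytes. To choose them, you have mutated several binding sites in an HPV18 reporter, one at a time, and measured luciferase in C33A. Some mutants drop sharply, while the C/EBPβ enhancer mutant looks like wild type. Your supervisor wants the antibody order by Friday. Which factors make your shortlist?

Most people would rank the drops and discard C/EBPβ, but that ranking belongs to C33A. There, its activating site can look idle despite contributing three- or fourfold in keratinocytes, perhaps because C33A is short of BRM and BRG1. So before ordering, retest your panel in keratinocytes, confirm that a known activating C/EBPβ-site mutant falls, and rank those mutant/wild-type ratios instead. Could you just overexpress the factor? No, because that stimulates even C33A, possibly indirectly. The evidence is slim and labs differ, so compare the two hosts yourselves.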